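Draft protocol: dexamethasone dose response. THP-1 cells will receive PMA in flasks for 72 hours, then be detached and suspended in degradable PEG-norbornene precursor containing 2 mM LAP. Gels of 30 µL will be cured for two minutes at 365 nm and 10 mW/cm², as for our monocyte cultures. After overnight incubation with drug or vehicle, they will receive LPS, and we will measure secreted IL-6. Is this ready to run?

Comments: Drug penetration is the obvious concern, but overnight is ample time for a small molecule to cross a gel this size.

I would pause at "as for our monocyte cultures", which carries a procedure over to cells that have since been changed. A treatment is harmless only with respect to the cells receiving it, and one line can have different limits before and after differentiation.

Here PMA makes the change, and encapsulation is the treatment. Macrophages raised on plastic can survive poorly after a cure that monocytes tolerate, probably through sensitivity to radicals, though lifting or a poor ligand match could contribute. IL-6 would then be low even with vehicle, shrinking the range in which you could see inhibition. Not every lab finds this loss, so verify survival in your own gels.

Please move differentiation to after casting:

1. Suspend untreated monocytes in precursor at 5 million cells/mL, and cure as drafted.
2. Incubate each gel for 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA. Keep some gels without PMA.
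3. Wash at least twice, and change to PMA-free medium before dosing.
4. In spare gels, count live and dead cells on days 1, 3 and 7. Compare CD11b and CD68 with the untreated gels and with macrophages on plastic.
5. Normalize IL-6 to viable cell number before fitting the curve.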